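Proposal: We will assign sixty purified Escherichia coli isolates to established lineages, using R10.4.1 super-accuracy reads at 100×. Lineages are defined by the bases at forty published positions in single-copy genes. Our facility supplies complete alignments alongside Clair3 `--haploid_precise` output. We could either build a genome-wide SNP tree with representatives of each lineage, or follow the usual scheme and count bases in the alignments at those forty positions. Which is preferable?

Review: Random nanopore errors are the obvious objection, but at 100× they should be comfortably outvoted.

I paused longer over counting only at listed sites. A list assembled by a strict rule inherits that rule's omissions, however carefully it is rechecked. Clair3's haploid option can discard real SNPs mislabelled heterozygous, so recounting its own sites misses any dropped in every carrier. Discovery work therefore needs a second caller, since admitting all heterozygous calls adds more errors than it removes.

That failure requires the caller to choose the list. Your positions are fixed by the scheme, and their bases come straight from the alignments, which Clair3 leaves untouched. All forty will be examined whatever label it gives them.

Take the second option. Count the bases at each position, match the profile to the scheme, and report the lineage. No additional caller is needed.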